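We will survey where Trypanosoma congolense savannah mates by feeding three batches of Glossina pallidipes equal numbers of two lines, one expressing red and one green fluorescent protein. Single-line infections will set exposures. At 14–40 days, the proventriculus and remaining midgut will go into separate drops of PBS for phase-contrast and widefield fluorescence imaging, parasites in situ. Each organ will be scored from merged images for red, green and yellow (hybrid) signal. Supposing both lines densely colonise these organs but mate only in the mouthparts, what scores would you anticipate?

A true hybrid is yellow because one cell contains both fluorescent proteins. A merged image is yellow wherever red and green light reach the same pixels, whether or not they come from the same cell.

That difference matters in a densely infected organ. Trypanosomes are only about two micrometres wide and lie packed across one another in tissue tens of micrometres thick or more. Widefield imaging collects light from the whole depth, including out-of-focus cells, so intermingled red and green parents will routinely be superimposed. Movement between exposures adds further coincidences, and phase contrast will not resolve individuals within the mass. Since a single yellow patch could make an organ positive, very little overlap is needed, and extensive overlap is likely. Single-line infections control for bleed-through and autofluorescence, but cannot reproduce an artefact that requires both colours.

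Real hybrids might conceivably be swallowed from the mouthparts. However, development runs from the midgut through the proventriculus to the proboscis, and the later stages are unlikely to re-establish in appreciable numbers in an already crowded gut. The organs examined should contain essentially only parental cells.

The anticipated scores are therefore red, green and yellow in most or nearly all densely co-infected midguts and proventriculi, even though the true hybrid score is essentially zero. Yellow should track parasite density and be present from the earliest dissections, falsely suggesting mating in the gut. To avoid this, the parasites should be released, diluted and immobilised or lightly fixed, with hybrids scored only as single cells containing both colours. A mixture of parasites from separately infected flies would give the false-positive rate. The proboscis, including labrum and hypopharynx, and the cibarium must also be examined, since the present survey omits the actual mating site.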